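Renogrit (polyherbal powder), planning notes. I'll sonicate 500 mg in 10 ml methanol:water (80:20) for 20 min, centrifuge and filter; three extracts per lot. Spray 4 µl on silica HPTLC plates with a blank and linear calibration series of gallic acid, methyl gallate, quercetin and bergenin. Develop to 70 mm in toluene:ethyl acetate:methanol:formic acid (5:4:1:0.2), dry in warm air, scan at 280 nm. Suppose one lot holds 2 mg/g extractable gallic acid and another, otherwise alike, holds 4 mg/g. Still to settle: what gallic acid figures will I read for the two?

I'll start with how much reaches the plate. The extract represents 50 mg of powder per ml, so 4 µl corresponds to 0.2 mg. The two lots will deliver 400 and 800 ng of gallic acid per band, which are comfortable amounts for densitometry at 280 nm. Provided the linear calibration brackets them, I have no reason to expect the higher one to be compressed.

What differs from the standards is the rest of the herbal extract. A compound that co-migrates and absorbs at 280 nm would add to the gallic acid peak, and the blank would not remove it. Nor would it cancel in the ratio, since an extra 1 mg/g equivalent would give 3 and 5. To shift the lower lot by even a tenth, though, it needs a signal equal to about 40 ng of gallic acid at the same position. This acidified solvent should carry methyl gallate and quercetin ahead of gallic acid, with the more polar bergenin behind and most tannins and sugars near the origin. Baseline correction handles diffuse background. A small overlap is possible, but nothing here points to a large one, and comparing the band's spectrum with the standard's is an easy check.

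I also wonder whether the extracts could gain gallic acid from gallotannins, or lose it as methyl gallate, in a way that the standards would not. Changing the result appreciably would take substantial hydrolysis or esterification. Twenty minutes in aqueous methanol without added acid or strong heating should do little of either. Incomplete recovery from the powder is not a further deduction, because the stated contents are already the extractable amounts.

I therefore expect to read about 2 mg/g and 4 mg/g, from roughly 400 and 800 ng per band, preserving the twofold difference between the lots.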